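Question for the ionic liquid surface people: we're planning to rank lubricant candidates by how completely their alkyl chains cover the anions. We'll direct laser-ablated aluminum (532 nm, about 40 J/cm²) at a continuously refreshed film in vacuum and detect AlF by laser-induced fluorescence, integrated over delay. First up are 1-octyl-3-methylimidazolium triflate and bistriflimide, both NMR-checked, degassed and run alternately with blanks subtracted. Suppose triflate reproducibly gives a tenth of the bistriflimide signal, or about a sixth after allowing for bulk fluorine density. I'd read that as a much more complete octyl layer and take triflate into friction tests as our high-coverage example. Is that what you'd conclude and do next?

The aluminum is meant to report exposed fluorine, but what else does it do on arrival? Ablation at 40 J/cm² produces a plasma containing fast atoms and ions, some with tens of electronvolts or more. These can penetrate or damage a layer only an octyl chain thick, so some AlF may come from anions that were covered.

What happens when aluminum does reach an anion? It can bind oxygen strongly as well as abstract fluorine. Triflate has three oxygens sharing a concentrated charge beside one CF3 group, whereas bistriflimide spreads its charge more widely and has two CF3 groups and different fragmentation routes. Aluminum could therefore be captured or diverted into oxygen-containing products more often by triflate, and AlF fluorescence would miss those encounters. Dividing by bulk fluorine density corrects the number of atoms, but not the probability that an encounter releases AlF.

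Do the existing controls address that? Refreshing the film limits accumulated metal and damage, while NMR and degassing reduce concern about gross impurities and volatiles. Alternation and blanks handle drift and background, and integrating over delay reduces sensitivity to arrival time. These make the signal difference credible, but a difference in anion chemistry would be just as reproducible.

Could triflate really be better covered? Yes, a smaller anion can let the chains pack more closely. However, the remaining factor of six combines accessibility with intrinsic AlF yield, and these two liquids alone cannot separate them. Friction would not settle it, since changing the anion also changes viscosity and reactions at the sliding surface.

I would hold off on the high-coverage label and first run the 1-ethyl-3-methylimidazolium salts of both anions under identical conditions. Their chains offer little cover, so each octyl-to-ethyl signal ratio, corrected for fluorine density, approximately cancels the anion chemistry. If that ratio is much smaller for triflate, take it into friction tests as the better-covered example. If the ratios are similar or reversed, drop that assignment and compare chain lengths within a single anion family.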